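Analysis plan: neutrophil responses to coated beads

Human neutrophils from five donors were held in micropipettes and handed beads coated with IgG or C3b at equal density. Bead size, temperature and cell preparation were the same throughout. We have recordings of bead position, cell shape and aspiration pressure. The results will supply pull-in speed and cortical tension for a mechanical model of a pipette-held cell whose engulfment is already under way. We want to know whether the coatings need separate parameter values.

These traces arise when an operator brings a bead into contact and the cell draws it inward. Such delivery can overrate C3b when the aim is to predict how often bound beads are ingested in suspension, a question that calls for free mixing and external quenching. Our model, however, describes engulfment already in progress in a held cell, which is exactly what was recorded.

We will therefore analyze the micropipette data as usual, extracting speed and tension for each cell and estimating within-donor coating differences with confidence intervals. Parameters will be shared if those intervals exclude differences that matter to the model.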